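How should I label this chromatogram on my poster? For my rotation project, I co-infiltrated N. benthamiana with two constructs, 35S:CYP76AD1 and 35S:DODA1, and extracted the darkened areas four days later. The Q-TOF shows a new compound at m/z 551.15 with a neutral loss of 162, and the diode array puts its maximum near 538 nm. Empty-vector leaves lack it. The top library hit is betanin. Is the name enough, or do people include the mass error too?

Labeling it betanin would probably name the wrong isomer, however small the mass error. Without an added glucosyltransferase, N. benthamiana is expected to make mostly gomphrenin I, likely because its own enzyme puts glucose on betanidin's position 6, whereas betanin carries it at 5. Your mass, neutral loss and absorbance fit both. The evidence for this preference is slim, so run betanin and gomphrenin I standards under conditions that separate them, and compare retention times. Then add each to a separate portion of extract. Use the name of whichever enlarges your peak without splitting it.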